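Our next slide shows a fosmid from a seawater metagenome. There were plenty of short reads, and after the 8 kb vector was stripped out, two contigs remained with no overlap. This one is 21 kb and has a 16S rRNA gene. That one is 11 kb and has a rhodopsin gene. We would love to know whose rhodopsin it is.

Before you borrow that 16S identification, draw a circle: vector, first contig, vector again, second contig. Ligation can build this from two different organisms. Your software merges the identical vectors and then deletes them, so you never notice. Would it be too big? It comes to 48 kb, which lambda readily packages.

So purify a colony, keep the vector in your assembly, and get long reads reaching across every backbone into unique DNA on either side. Confirm by digestion. Transfer the name only if the contigs meet without vector between them.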